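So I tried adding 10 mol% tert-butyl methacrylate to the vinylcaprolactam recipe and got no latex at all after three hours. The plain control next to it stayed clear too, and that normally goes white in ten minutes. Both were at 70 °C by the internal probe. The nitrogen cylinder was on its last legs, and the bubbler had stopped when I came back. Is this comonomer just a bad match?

This run doesn't count against the comonomer, because the plain control failed too. Your probe rules out temperature, which leaves these shared causes, likeliest first:

- Oxygen probably got in when the nitrogen stopped and quenched the radicals. Change the cylinder, check for leaks, sparge for 30 to 45 minutes and keep a slow bubble going throughout.
- The initiator may have been old or left out. Make a fresh solution in degassed water just before use.
- If you changed monomer bottles or missed the usual buffer, suspect inhibitor or acid hydrolysis. Recrystallise the vinylcaprolactam from hexane, and include a few millimolar bicarbonate if you use persulfate.

Run the control alone first, using the same reagent bottles and good nitrogen. If it whitens in ten minutes, go ahead with the copolymer. If it's still clear after thirty, try another bottle of initiator, then purified monomer.

For the copolymer, pass the tert-butyl methacrylate through basic alumina to remove its inhibitor, and add it after sparging so you don't blow it away. It reacts faster than vinylcaprolactam, so if you get lumps or want it spread more evenly, feed it in over 30 to 60 minutes, starting a few minutes after initiation. If you get a good latex that doesn't shrink on warming, check its composition by NMR, as the particles may have formed with little vinylcaprolactam in them. I'd only drop to 5 mol% if it still misbehaves beside a healthy control.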